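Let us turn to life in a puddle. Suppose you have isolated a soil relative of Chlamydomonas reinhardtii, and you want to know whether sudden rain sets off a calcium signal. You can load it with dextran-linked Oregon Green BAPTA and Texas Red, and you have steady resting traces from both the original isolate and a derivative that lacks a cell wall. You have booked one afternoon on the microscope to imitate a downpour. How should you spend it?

A calcium trace reports a cell's signalling, which you cannot predict from how fragile the cell looks. You might expect a naked cell to stretch more and signal more. Yet in C. reinhardtii, sudden dilution makes half or more of walled cells spike, while wall-deficient cells tend to stay quiet. With salt, the order reverses. That picture rests on few cells, and nobody has proved that the wall is responsible.

So start with your walled isolate, and treat the derivative as a comparison. Make the rain severe by changing quickly from buffer to deionized water with 50 µM CaCl₂, because a twofold dilution may do nothing. Film at three to five frames per second, divide green by red, and divide again by the fitted baseline. Look for values above 1.03 lasting two frames or longer. These dyes give spikes of only around 6%, so demanding 10% throws most away.

Finally, yours is another species. Test that cutoff on your resting traces, and let your own recordings settle which strain responds better.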